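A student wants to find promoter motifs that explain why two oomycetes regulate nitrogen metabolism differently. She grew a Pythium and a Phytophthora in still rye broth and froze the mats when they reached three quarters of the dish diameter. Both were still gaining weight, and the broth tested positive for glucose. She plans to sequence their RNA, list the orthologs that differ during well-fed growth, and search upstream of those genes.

**Question 1. Can these mats supply the gene list she needs?**

She cannot tell without knowing how much free amino acid remained in each dish. Coverage is (colony diameter / dish diameter)², so her mats covered 56% of the surface. In shallow rye broth, about half the amino acids can be gone by 20%, so she probably harvested too late. Weight can keep rising after amino acids run out, possibly on internal reserves, and glucose does not establish that nitrogen remains.

**Question 2. If both species were equally depleted, would the motif search still be sound?**

No. Phytophthora can sharply increase nitrate assimilation in depleted broth while Pythium changes little. Depletion can therefore add genes to her list or hide real differences, and she might attribute starvation motifs to well-fed growth. High nitrate reductase expression would be a warning in Phytophthora, but that marker does not transfer to Pythium.

**Question 3. How should she obtain suitable samples?**

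1. She should use one broth batch at a fixed depth and save some uninoculated.
2. She should pilot each species, sampling broth from about 10% to 80% coverage.
3. After filtering out hyphae and precipitating protein, she should measure free amino acids and ammonium on an amino acid analyzer. Ninhydrin with a glycine standard is cheaper but also detects ammonium. The fraction remaining is spent concentration divided by uninoculated concentration.
4. Starting from 20%, she should choose for each species a coverage that leaves about half or more, pooling small mats if necessary.
5. She should freeze and assay broth from every harvested dish, because inoculum vigor shifts the timing.
6. Before sequencing, she should apply a preset window. Keeping cultures with 40–70% remaining is reasonable but untested.
7. She should confirm that residual concentrations are similar between species and report them.

Half-depleted cultures may already be responding, so she can check her leading genes in an earlier harvest.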